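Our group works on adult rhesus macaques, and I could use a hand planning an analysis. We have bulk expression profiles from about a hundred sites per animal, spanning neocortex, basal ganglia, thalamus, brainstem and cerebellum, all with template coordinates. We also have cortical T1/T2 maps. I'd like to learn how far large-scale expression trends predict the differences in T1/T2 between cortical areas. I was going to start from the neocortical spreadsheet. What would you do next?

Data like yours come from dissecting sites throughout a brain and registering each to a template, which pairs every expression profile with a location. That makes your deep and hindbrain sites usable for estimating gradients, even though the question concerns cortex.

Don't set them aside yet. Partial least squares (PLS) learns different gene weights from different sets of samples. In the Allen atlas of adult humans, leaving out noncortical tissue produces gradients that are poorer at explaining cortical T1/T2. Whether macaques show the same benefit isn't established, so let your data choose.

1. Make two input tables, one with all sites and one with neocortical sites, processed in exactly the same way.
2. Fit three PLS components to each, predicting the three coordinates from expression.
3. Compute expression scores, and afterwards retain only the cortical ones from the all-site model.
4. Interpolate to the macaque surface, and average scores and T1/T2 over the same areas.
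5. Regress T1/T2 on each model's three gradients together.

Compare the variance explained, and build your analysis on the stronger model.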